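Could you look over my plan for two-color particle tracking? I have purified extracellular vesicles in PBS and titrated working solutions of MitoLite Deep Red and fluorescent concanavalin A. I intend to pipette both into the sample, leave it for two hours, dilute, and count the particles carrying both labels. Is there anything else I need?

Stagger the additions. Distinct targets don't guarantee compatibility, and starting concanavalin A together with MitoLite can leave the MitoLite channel almost empty. Begin with MitoLite alone, in darkness at room temperature. An hour is sensible, though unoptimized. Then add the lectin, skip washing, and finish at around two hours.

Run each dye by itself under matching conditions too. In each channel, divide the dual stain's fluorescent-to-scatter ratio by the single stain's. If that falls below one by more than your replicates vary, extend the first incubation or lower the lectin dose.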